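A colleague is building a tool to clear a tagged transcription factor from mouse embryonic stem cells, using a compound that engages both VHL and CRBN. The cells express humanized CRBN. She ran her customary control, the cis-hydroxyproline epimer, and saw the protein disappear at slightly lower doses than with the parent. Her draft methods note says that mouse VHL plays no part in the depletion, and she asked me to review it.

Her control still has a working CRBN arm. If the epimer accumulates better in these stem cells, it could beat the parent even while VHL does much of the parent's work. She should withhold the claim and compare the parent's degradation rate and potency in matched wild-type and Vhl-knockout cells. A drop in either indicates a VHL contribution. To test the exposure explanation, she should measure CRBN tracer displacement by both compounds in intact and lysed cells. Equal lysate IC50s with a lower intact-to-lysate IC50 ratio for the epimer would support it.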